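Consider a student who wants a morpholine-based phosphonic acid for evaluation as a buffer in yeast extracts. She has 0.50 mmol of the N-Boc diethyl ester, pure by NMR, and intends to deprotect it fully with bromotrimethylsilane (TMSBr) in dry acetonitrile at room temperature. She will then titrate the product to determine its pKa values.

1. Why might TMSBr alone mislead her? It releases ethyl bromide, which can alkylate the exposed nitrogen even without base, leaving two amines to titrate.

2. What should she change? Before adding 4 mmol of TMSBr at 0 °C, she should include both 3-mercaptopropyl silica (2 mmol of thiol) and triethylamine (2 mmol) to capture ethyl bromide. Room-temperature stirring, filtration, evaporation and hydrolysis follow.

3. Is success assured? No, the evidence concerns piperidines only. She should try a scaled-down portion, desalt it and look for N-ethyl protons near 3.2 ppm.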